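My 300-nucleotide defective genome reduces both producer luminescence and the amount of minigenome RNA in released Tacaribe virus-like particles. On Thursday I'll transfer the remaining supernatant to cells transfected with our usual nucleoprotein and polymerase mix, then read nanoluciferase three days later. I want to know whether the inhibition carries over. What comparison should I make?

Light in target cells arises when delivered minigenomes are copied and transcribed by the available machinery. Your plasmid mix supplies extra machinery, which can largely hide inhibition despite reduced packaging.

On Thursday, put half of each supernatant on untransfected cells. Make those your primary readout, provided their control signal clears the polymerase-free producer background and decreases with dilution. Divide defective-genome signal by control signal separately for each target type. Evidence for masking is limited, so check for its signature: a ratio below one without plasmids and near one with them.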